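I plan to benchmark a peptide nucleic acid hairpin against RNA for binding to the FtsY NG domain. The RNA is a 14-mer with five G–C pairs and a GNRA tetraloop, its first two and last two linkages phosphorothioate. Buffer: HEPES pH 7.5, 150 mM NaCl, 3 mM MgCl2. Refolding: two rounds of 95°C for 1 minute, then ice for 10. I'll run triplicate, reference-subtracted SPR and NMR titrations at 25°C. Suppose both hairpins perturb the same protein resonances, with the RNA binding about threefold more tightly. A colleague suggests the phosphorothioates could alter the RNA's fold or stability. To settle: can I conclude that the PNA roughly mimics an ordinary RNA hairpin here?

Yes, I can conclude that the PNA roughly mimics an ordinary RNA hairpin in binding the FtsY NG domain under these conditions.

The phosphorothioates would undermine the benchmark if they unfolded the hairpin or supplied much of its binding energy. Each replaces one non-bridging oxygen with sulfur, which preserves the charge and largely preserves A-form geometry. The usual cost is roughly a degree or less of melting temperature per linkage. Five G–C pairs capped by a GNRA loop should melt at roughly 70°C or higher in this buffer, so losing a few degrees leaves the RNA essentially fully folded at 25°C. The four substitutions also sit at the open end of the stem, away from the tetraloop, and heating followed by snap-cooling favours the hairpin.

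Phosphorothioates can increase protein binding, but this is mainly a feature of extensively modified strands. Four terminal linkages might shift the affinity modestly, which would not overturn an approximate comparison.

Perturbation of the same resonances indicates that both ligands engage the same protein surface. A threefold affinity difference corresponds to only about 0.65 kcal/mol at 25°C, which is small for such different backbones. I will report that the PNA binds the same region with comparable, slightly weaker affinity, and describe the RNA's terminal modifications in the methods.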